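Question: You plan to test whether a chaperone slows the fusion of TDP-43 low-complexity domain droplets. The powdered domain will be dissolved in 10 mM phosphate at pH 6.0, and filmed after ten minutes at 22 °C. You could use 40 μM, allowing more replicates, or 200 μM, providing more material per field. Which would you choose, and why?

Model answer: The second option assumes that more of a clumping substance gives more response. Such substances can become less effective when concentrated, sometimes by separating into inactive forms. A plant extract, for example, can damage cell membranes at low doses yet seem harmless at high ones, possibly through precipitation.

Here the response at risk is fusion in the control. If that stops, an effective chaperone will appear to do nothing.

I would choose 40 μM. On limited evidence, this domain fuses in a narrow window around that value, while 100 μM gives smaller droplets that only adhere. At 200 μM turbidity also drops, which must not be read as nearness to saturation. I would match final pH and confirm fusion without chaperone first. If the control stalled, I would dilute it with the same buffer, which can enlarge droplets and increase cloudiness.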